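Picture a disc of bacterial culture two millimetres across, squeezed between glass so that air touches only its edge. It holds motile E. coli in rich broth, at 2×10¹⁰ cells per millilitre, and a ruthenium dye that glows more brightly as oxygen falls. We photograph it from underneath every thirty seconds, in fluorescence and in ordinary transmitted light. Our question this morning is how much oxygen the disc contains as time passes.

Run every pixel through the calibration and you will overestimate the total, with a pocket of oxygen in the very place that has none. How would it get there? Glass lets none through.

What really happens is that the central cells exhaust their oxygen, stop swimming and carpet the floor. We are looking through that carpet, and our calibration reads lost light as oxygen. Could we correct it with shaken suspensions of equal density? Not reliably, because they have no carpet. Transmitted light may fail us too, as it averages over depth.

So begin with a prediction. Oxygen reaches inward about L = √(D·c_sat/(k·n)), the root of diffusivity times saturation concentration over uptake times cell density. In broth, each cell uses around 3×10⁵ molecules a second, giving about 220 micrometres. Our radius is a thousand, so expect a core.

Now comes the part that matters most. Trace that core in bright field, zoom in to verify that its cells have stopped, and mask it as inferred anoxic. Do this for every frame, since a core can form in minutes and may wear away within an hour or so. If there is none, keep the whole disc.

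In the swimming ring, subtract background and average by distance from the edge, flagging the dense outer band, which may scatter too. Divide by the air-saturated signal to get F. With F₀ for the anoxic standard, c/c_sat = (F₀/F − 1)/(F₀ − 1). Use your empirical curve if quenching is nonlinear. Integrate over that ring alone, and you have your total.

The ring should start about L wide, with oxygen vanishing at its inner boundary. Its outer edge need not reach saturation. And remember that the central zero is a deduction, which lifetime imaging could test. Open drops, permeable walls, anaerobic swimming or other causes of immotility can undermine it.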